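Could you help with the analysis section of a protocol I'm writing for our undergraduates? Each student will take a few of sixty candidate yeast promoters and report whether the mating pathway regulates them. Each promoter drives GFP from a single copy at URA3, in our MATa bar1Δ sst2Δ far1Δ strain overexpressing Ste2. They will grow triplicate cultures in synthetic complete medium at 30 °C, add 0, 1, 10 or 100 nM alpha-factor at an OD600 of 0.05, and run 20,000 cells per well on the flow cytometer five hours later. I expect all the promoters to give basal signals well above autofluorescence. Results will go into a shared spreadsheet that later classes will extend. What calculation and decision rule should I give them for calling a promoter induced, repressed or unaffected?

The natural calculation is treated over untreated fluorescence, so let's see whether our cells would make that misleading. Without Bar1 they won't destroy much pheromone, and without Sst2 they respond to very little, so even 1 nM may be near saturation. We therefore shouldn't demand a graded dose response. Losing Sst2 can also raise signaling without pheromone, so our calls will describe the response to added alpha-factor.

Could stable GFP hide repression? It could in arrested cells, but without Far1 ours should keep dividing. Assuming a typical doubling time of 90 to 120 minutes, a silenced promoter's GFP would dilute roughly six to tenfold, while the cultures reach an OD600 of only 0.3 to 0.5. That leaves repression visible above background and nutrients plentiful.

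Could a cell also brighten without its promoter being regulated? Deleting FAR1 removes arrest but leaves the rest of the pathway working, so size, shape and protein content may still change. The cytometer reports GFP per cell, and any such change would enter every ratio. That shows a bias is possible without giving its size. Only measurement can tell us that, and the limited data on such strains indicate that even constitutive reporters brighten roughly three to fourfold, and that the effect grows with dose just as true induction does.

We'll therefore run a constitutive reporter, such as TDH3 promoter GFP at URA3 in the same strain, at every dose in every session. Students take each well's median GFP, with gates that retain shmooing cells, and subtract the median of an identically treated strain without GFP. For each replicate they divide treated by untreated, divide again by the reference's matching ratio, and take log2. Both raw and corrected values go into the spreadsheet.

We call a promoter induced if its mean corrected score is at least +1 at both 10 and 100 nM with all replicates positive, and repressed if it is −1 or lower at both with all replicates negative. It is unaffected, at this twofold threshold, if all dose means lie between those limits. Anything else is inconclusive.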